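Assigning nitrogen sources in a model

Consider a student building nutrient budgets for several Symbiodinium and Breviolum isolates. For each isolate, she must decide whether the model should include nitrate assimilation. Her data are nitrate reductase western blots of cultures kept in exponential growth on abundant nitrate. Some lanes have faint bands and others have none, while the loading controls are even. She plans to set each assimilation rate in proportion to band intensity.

These blots cannot supply the rates. Symbiodiniaceae growing steadily on nitrate often contain little detectable nitrate reductase, so entering zero for a blank could delete the very pathway supporting growth.

Whether an isolate can make the enzyme is better tested by induction. At least three cultures are deprived of nitrogen for four days, sampled, and divided among 500 μM nitrate, 500 μM ammonium and nitrogen-free medium. They are lit at about 150 μmol photons per square metre per second, harvested three and six hours later, and extracted promptly. Timings may differ among isolates and should be piloted. The background-corrected band near 110 kDa is divided by that of cytochrome f near 32 kDa, with purified plant enzyme and a known induced extract serving as controls.

A reproducible rise with nitrate supports including the pathway. It still provides no rate, because induction changes the cells' state and antibodies also bind inactive enzyme. For the budget itself, the student should measure incorporation of nitrogen-15 from labelled nitrate under the growth conditions being modelled.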